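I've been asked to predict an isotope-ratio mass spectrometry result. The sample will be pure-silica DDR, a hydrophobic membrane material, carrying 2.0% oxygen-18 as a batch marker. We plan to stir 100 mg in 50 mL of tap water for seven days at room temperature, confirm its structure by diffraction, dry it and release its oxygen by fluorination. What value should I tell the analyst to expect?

My first impulse is to say 2.0%, provided the pattern holds up. But that uses evidence about where atoms sit to answer a question about which atoms they are. Whenever linkages can part and close again in the presence of another source of the same element, a structure can be preserved while its contents are replaced. Keeping most of the liquid out needn't prevent this.

The tap water, at 0.2% oxygen-18, holds far more oxygen than the powder does. Any exchange will therefore pull the reading down, and we could mistake a low value for contamination with unmarked material.

I know that water repellence doesn't protect pure-silica FER, MFI or CHA. A stirred week replaces something like a tenth to a half of their oxygen, sometimes with hardly a change in diffraction. For DDR this is only a suspicion. Borrowing that range, the final percentage would be 0.2 + 1.8(1 − f), where f is the exchanged fraction, so I'll quote a provisional 1.1–1.8%. To settle it, I'll submit a portion that has never been wet alongside the stirred one, with both dried identically. The drop between them, divided by 1.8, should give me f for this batch.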